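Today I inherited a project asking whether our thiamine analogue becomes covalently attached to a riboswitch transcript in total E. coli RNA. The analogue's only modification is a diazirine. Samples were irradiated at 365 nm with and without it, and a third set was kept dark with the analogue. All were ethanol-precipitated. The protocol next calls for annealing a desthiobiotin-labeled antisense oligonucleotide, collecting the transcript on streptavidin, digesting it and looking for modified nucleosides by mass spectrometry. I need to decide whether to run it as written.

Most people would simply capture the transcript and look for an added mass that requires both compound and light. Is there any reason for me to do otherwise?

Seeing desthiobiotin and a diazirine in one protocol makes me check their order. Trouble arises when the tag is built into the photoreactive probe. It or its linker seems to associate loosely with assorted RNAs, which then become crosslinked and crowd the pulldown. In that situation I would irradiate an alkyne version and click on the tag later.

Here the desthiobiotin belongs to an oligonucleotide that enters after irradiation and precipitation. It was never in the tube while the diazirine was reacting, so it cannot have steered any crosslinks. Base pairing determines what I collect. Adding a click reaction would only waste sample.

I will run the protocol as written, annealing, capturing, washing and digesting all three sets together. An adduct of the expected mass that appears only with analogue and light, in a clean preparation of the transcript, will support covalent attachment.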